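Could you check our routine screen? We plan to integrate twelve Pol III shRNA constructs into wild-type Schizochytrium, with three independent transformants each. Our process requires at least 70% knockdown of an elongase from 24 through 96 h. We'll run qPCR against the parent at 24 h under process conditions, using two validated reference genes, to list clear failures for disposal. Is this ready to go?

Normalisation is the usual worry, but your validated references cover it.

An early reading of a long treatment does make me pause, since effects often ebb with continued exposure. In Schizochytrium, knockdown drops later in culture even if the promoter's native transcript doesn't, possibly because there is no RNA-dependent RNA polymerase to amplify silencing. Anyone forecasting 96 h performance should provisionally deduct the roughly 20% that adding this enzyme recovers.

For that to mislead you, however, you would have to credit a construct with lasting success. You are only listing failures, and your requirement already applies at 24 h. A construct that misses it then has failed whatever happens afterwards.

Run the screen as written. Use the 24 h values without a discount, and discard constructs whose transformants all fall clearly below 70%.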